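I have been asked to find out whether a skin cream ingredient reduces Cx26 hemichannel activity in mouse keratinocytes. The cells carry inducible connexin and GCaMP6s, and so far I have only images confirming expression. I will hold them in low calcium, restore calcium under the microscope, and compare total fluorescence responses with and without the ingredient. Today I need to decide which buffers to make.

The holding buffer matters most. Less calcium opens more channels, but in keratinocytes most of the area comes from a delayed wave, possibly intracellular amplification, following the brief entry spike. Holding at 20 µM can erase that wave and leave little signal to inhibit.

I will start with 60 µM for 15 minutes, raise calcium to 2 mM, and look for a wave peaking at 2–3 minutes. The evidence is thin and may not transfer to my cells, so I will try several starting concentrations and keep whichever best separates blocked from unblocked responses.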